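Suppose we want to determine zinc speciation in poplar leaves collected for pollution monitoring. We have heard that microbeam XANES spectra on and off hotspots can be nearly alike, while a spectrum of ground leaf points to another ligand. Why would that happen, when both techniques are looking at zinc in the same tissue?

A bulk spectrum weights every pool by its zinc content. Let the intensity range sampled by the microbeam hold a share w of the zinc, estimated as its fraction of a representative map's background-subtracted counts. If a species makes up f of that range and g of the remainder, its overall fraction is F = w × f + (1 − w) × g. Since g lies between zero and one, F lies between w × f and w × f + 1 − w.

Clean spectra require enough metal. Now assume that usable off-hotspot points are still enriched, and that the dilute remainder binds differently. The points could then agree while F differs greatly from f. Those two assumptions are unproven. Grinding might instead change the ligands, and drying, beam damage or an energy offset could contribute.

The pattern is known in zinc-rich spinach, so for poplar it is something to check. Compare points, a broad intact area and that tissue after grinding, with one beamline, calibration and set of standards. Treat the points as local unless all three agree.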